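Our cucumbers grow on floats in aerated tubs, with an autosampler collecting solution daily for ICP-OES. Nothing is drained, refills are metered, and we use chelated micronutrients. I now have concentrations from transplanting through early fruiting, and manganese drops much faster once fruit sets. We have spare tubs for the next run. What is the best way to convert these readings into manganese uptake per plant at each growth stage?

What stands out is that every reading comes from the water. Daily sampling shows when manganese disappears, but it cannot show where it goes. The portion that never turns up in plants runs from zero to more than half, and chelation does not rule out a large gap. That portion can also change with growth stage, so your faster drop need not mean faster uptake.

Label the existing curves as depletion, an upper limit on uptake, and do not rescale them by a constant.

Next run, harvest whole plants from spare tubs at the start and end of each stage. Separate young leaves, older leaves, stems, fruit and roots, then dry, weigh and analyze each. Plant content is dry mass times concentration, summed over the parts, and stage uptake is the increase between harvests. Do not assign any remainder to roots.

Compare that increase with depletion over the same interval, for manganese and several other elements. Why systems differ is untested, so only your own budget will show the size of your gap.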